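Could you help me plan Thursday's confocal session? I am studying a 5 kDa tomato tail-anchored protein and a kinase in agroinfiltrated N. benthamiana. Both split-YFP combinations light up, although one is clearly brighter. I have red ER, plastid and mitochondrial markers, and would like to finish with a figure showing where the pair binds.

Most people would take the brighter combination, or the smaller tag, straight to the markers. But either fragment can hide a targeting signal, so two fluorescent combinations may label different organelles.

Image both against all three markers on Thursday, using six mixes plus controls. Infiltrate on Monday at OD600 0.1 per strain, and score each combination separately. Afterward, retag the small protein at its opposite end and titrate the inoculum, since both can change its destination. Show every configuration in your figure, and exclude no organelle on the strength of one.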